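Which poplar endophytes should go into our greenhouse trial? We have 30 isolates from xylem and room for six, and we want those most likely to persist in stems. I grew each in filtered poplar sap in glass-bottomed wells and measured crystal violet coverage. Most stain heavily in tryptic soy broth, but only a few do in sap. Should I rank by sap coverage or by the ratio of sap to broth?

The usual shortlist comes straight from bare wells, but either ranking could discard good colonizers. In sap, a bacterium may attach poorly to glass, probably because the cellulose-rich vessel wall is missing. A wall-like coating can increase coverage severalfold, enough to reorder your candidates.

Before rejecting any, rescreen them:

1. Dissolve carboxymethyl cellulose–dopamine conjugate in water at 20 mg/mL and add 20 µL of 1 M NaOH per mL. Cover the glass overnight at 37°C and rinse three times.
2. Grow each isolate on coated and bare glass, in sap and broth, from OD600 0.1 for 24 hours at 28°C. Measure growth to identify starving isolates.
3. Stain with 1% crystal violet for 25 minutes, wash three times and image at least ten fields.
4. Divide stained area by total area, and compare with matched cell-free blanks, because the coating may retain dye.

Shortlist using coverage above blank in coated sap wells, repeated with independent cultures. Evidence for this coating is thin, so include one low scorer in the greenhouse as a rough check on whether the ranking predicts persistence.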